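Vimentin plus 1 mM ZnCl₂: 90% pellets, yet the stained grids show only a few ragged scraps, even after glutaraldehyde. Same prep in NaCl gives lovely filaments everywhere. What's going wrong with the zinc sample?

Most likely zinc is assembling the vimentin into bundles that pellet well but probably settle in the tube or wash off the grid. Glutaraldehyde cannot rescue that.

Image them where they form. Mix 5 µL each of 10 µM vimentin and 2 mM ZnCl₂ on a slide, add a coverslip and view unwashed after 15 minutes by differential interference contrast, alongside a protein-free control. Look for long, thick fibres, confirming by fluorescence with FITC-labelled vimentin mixed 1:4 with unlabelled. Keep negative staining for NaCl filaments, which are below optical resolution.

If you see only clumps, zinc may be precipitating the protein before filaments form. Try 0.05 to 2.5 mM, and separately add zinc to preformed filaments. Bundles appearing only with preformed filaments would point to disrupted assembly. Use PIPES or HEPES without phosphate and check the pH, since zinc stocks are acidic.

To see packing inside the bundles, fix, embed and thin-section the pellet.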